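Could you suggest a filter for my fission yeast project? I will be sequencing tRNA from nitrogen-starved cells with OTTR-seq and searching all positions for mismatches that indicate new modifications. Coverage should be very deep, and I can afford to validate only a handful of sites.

Most people would take everything significant above 5%. In archaeal tRNA, though, G and C without known modifications pass that filter more readily than A and U, and your yeast might do likewise.

Sequence unmodified transcripts alongside your samples and compare the passing fraction for each base. Keep 5% if all backgrounds are well beneath it. Should G or C stand out, try 10% for that base, retaining 5% elsewhere and adjusted p < 0.05 throughout. Hold weaker significant hits as candidates, and spend your validation budget on the stronger calls.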